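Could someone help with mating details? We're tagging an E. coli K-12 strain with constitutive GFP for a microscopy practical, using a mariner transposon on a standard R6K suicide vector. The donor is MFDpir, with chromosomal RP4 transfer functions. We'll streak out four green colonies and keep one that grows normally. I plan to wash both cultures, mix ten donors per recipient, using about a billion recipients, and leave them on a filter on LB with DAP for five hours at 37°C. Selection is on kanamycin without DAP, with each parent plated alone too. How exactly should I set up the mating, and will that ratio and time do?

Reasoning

I only need four green colonies from a billion recipients. Even a poor yield of one insertion per million recipients gives a thousand, and I would expect more, so efficiency should not be limiting. Ten billion donors amount to a few tens of microlitres of paste, which makes a layer some tens of cells deep on a 25 mm filter. Growth will slow in there, but nearly every recipient will touch a donor, and transfer takes minutes. Five hours leaves ample time for transposition and resistance to be expressed. It may also produce siblings, which hardly matters when I am keeping one strain.

Could the colonies be something else? MFDpir lacks the Mu prophage that complicates older donors, and its dapA deletion should not revert. DAP carried over after washing and dilution will be too scarce to support colonies. Ordinary K-12 lacks pir, so the vector cannot replicate, and restriction should be no real obstacle between these K-12 strains. The parent plates cover background resistance, while choosing a normal grower deals with harmful insertions well enough for a practical.

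For the setup, I would grow the donor in LB with kanamycin and 0.3 mM DAP, and the recipient in plain LB. At an OD600 near one, roughly 10 mL of donor and 1 mL of recipient supply the planned numbers. I would wash each twice in antibiotic-free LB, mix, pellet gently and resuspend in about 50 µL of LB with DAP. That goes onto a 0.22 or 0.45 µm filter on LB agar with DAP for five hours at 37°C. I would then vortex the cells off into 1 mL of LB, wash once, and spread 100 µL of neat, tenfold, hundredfold and thousandfold dilutions on 50 µg/mL kanamycin without DAP, alongside the parent controls.

I am confident that the ratio and time will do, so go ahead as planned.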